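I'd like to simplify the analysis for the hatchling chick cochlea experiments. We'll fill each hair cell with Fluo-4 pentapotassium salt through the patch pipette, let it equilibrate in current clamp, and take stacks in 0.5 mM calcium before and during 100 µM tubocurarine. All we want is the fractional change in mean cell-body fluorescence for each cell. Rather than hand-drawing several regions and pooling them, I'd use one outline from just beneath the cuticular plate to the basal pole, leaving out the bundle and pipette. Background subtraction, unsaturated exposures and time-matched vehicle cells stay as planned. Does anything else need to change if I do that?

The quantity wanted is one fractional change per cell, so any spatial information in separate regions would be discarded on pooling anyway. The mean within a single outline is the same as the area-weighted mean of subregions covering it. Using one outline samples more of the cell than scattered patches would and removes several subjective choices about placement.

Calcium entering through transduction channels does produce a gradient, so a block by tubocurarine may change the apical signal more than the basal signal. A whole-body mean will dilute such a local change. That would matter for a claim about apical calcium, but the stated endpoint is the cell-body average. Likewise, the nucleus may be brighter than the cytoplasm and carry more weight, but it is part of the cell body and is present in both measurements. Fluo-4 is not ratiometric, yet dividing by each cell's own baseline cancels stable differences in dye content and thickness, and no absolute concentration is being inferred.

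A larger outline could also take in dye trapped in organelles. That is chiefly a problem of ester loading, whereas the pentapotassium salt is membrane-impermeant and delivered directly to the cytosol. The bright pipette would add a large signal unresponsive to the drug, and the bundle has its own calcium behaviour, but both are excluded. Small movements generally disturb a whole-body mean less than they disturb small regions lying on a gradient.

Continued dye loading, bleaching and rundown could each imitate or mask a response. Equilibration and time-matched vehicle cells already address these, and the shape of the outline does not make them worse. Background subtraction protects the denominator, and unsaturated exposures protect the bright pixels. In current clamp the drug may also alter membrane potential and hence voltage-gated calcium entry, but that contributes to the response however the regions are drawn. The cell remains the unit of replication.

Nothing else needs to change. Use the single outline as proposed and calculate one fractional change for each cell.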